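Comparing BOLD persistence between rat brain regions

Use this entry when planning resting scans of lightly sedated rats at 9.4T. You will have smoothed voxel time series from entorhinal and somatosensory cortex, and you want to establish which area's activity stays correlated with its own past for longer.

**Possible trouble:** It is tempting to treat a long timescale in the noisier area as conservative. That reasoning holds for added white noise, but in human ventromedial prefrontal cortex, smoothed 3T television data tend to show longer decay at lower temporal signal-to-noise ratio (tSNR). Labs report differing results, and the pattern is not established in rats or at 9.4T.

**Check:** Calculate voxel tSNR as the mean before denoising divided by the temporal standard deviation. Fit autocorrelation through 100 seconds with a·exp(−bt) + c, read decay time at 0.1, and mark fits that never reach it. Graph decay against tSNR for each rat, within and across areas. This reveals a relation without identifying its cause.

**Action:** Leave the map alone if the graph is level. If it rises, note that noisy voxels may read short. If it consistently falls, regress decay on tSNR, recognising that this unproven correction can remove true differences. Supply both maps, and claim a regional difference only when it appears in both.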